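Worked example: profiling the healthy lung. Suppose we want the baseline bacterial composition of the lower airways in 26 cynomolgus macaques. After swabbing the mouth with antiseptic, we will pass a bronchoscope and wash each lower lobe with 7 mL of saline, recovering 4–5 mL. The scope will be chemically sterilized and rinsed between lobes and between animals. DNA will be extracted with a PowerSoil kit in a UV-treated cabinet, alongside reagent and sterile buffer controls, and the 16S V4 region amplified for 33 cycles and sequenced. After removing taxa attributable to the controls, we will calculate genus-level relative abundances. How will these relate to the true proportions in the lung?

Let's draw the path of the sample: saline goes down the scope channel, into the lobe, back up the channel and into the extraction. Our reagent and buffer controls join only near the end. They reveal kit and handling contaminants, but nothing picked up from the instrument.

So what is in that channel? Chemical sterilization kills bacteria without necessarily destroying or removing their DNA, and PCR amplifies dead cells perfectly well. Residue from earlier animals, channel biofilm and rinse water can all contribute. To distort proportions, that material must be an appreciable fraction of the real template. Against a rich sample it would be trivial, but healthy lung lavage contains very little bacterial DNA. As a rough illustration, if we recover a few thousand genuine 16S copies, another thousand from the channel is already about a quarter of the profile. That is quite plausible, and 33 cycles will readily amplify it.

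We also pass through the mouth and throat, which hold vastly more bacteria. Antiseptic reduces viable counts but leaves DNA for the tip to carry down. Since genuine lung bacteria largely arrive by microaspiration, we cannot separate residents from carryover by genus name. Agreement between lobes or animals would not reassure us either, because a shared scope can create it.

We should therefore expect a mixture of lung, scope and upper-airway DNA, with instrument-derived genera inflated, true lung proportions diluted and animals possibly looking too alike. The size of the distortion cannot be determined from these controls. Before each lavage, we should flush the same volume of saline through the reprocessed scope and process it identically, collect oral swabs, and measure total 16S copies by qPCR in everything. We can then assign taxa to the lung where their absolute abundance clearly exceeds the matched scope wash, using a protected sampling catheter to limit oral carryover.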